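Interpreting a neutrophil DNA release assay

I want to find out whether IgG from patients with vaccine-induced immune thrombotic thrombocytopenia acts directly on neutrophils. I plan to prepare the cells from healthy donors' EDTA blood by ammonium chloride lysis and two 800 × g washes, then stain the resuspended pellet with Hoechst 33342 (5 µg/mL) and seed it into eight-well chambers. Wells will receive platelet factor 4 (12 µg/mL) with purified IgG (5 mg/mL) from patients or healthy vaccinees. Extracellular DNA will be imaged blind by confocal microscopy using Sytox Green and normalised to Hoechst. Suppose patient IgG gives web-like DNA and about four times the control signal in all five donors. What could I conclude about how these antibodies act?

If a claim of direct action proved wrong despite clean controls, the likeliest cause would be the cell preparation. Ammonium chloride removes red cells but leaves mononuclear cells and platelets, and 800 × g pellets many platelets along with the leukocytes. Blood contains roughly fifty platelets per neutrophil, so even 90% removal would leave several per neutrophil. Hoechst would not reveal them, because they lack nuclei.

These contaminants matter because patient IgG complexed with platelet factor 4 strongly activates platelets through FcγRIIa, and activated platelets promote neutrophil DNA release. Monocytes can also respond. EDTA offers no lasting protection once it is washed out and calcium is restored. Healthy vaccinee IgG triggers neither the direct nor the indirect route, so that control would look clean either way, and all five donors would share the problem.

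The result would show that patient IgG with platelet factor 4 promotes DNA release, probably from neutrophils, in a mixed leukocyte and platelet preparation. It would not establish direct action, although that remains possible. Testing it requires removing platelet-rich plasma, purifying neutrophils by density gradient and negative selection, and checking for free and adherent platelets with CD41. Purified cells should then be compared with and without added platelets. A response that survives depletion supports direct action, whereas one restored only by platelets indicates an indirect route.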